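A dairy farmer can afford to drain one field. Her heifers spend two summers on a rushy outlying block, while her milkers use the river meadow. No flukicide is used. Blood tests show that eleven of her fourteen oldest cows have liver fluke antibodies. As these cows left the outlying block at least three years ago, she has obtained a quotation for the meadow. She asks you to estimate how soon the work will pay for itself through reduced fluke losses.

**Question 1. How can results like these arise, and why does that matter for payback?**

Answer: The cows may be picking up flukes on the meadow, or they may still carry some from their heifer summers. Most flukes are lost within two years, but a small remnant can maintain antibodies. Without treatment, this can apparently leave many cows positive for years, so even eleven out of fourteen does not locate the source. If the meadow transmits nothing, draining it prevents no fluke losses.

**Question 2. What should be measured before any costing?**

Answer: First, establish every cohort's grazing and dosing record, dry periods included. Before turnout, bleed second-season heifers, first-lactation cows and the oldest cows. Plot S/P% against age, where S/P% is the sample's corrected optical density divided by the positive control's, multiplied by 100. Test the cows' dung for coproantigen or eggs, which reveal live flukes of unknown age.

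Low or moderate antibodies that taper with age, with hardly any eggs, point to carried-over infection. High antibodies throughout the old cows, strong coproantigen and several shedders point to reinfection.

Then follow seronegative cows on the meadow. Antibodies take two to four weeks to appear, coproantigen six to eight, and eggs longer, so repeat blood tests at housing and dung tests in winter or spring.

**Question 3. How do the findings determine the investment?**

Answer: If heifers become infected while negative cows stay negative, credit meadow drainage with little fluke benefit, and cost heifer treatment and changes to the outlying block instead. If cows seroconvert, and dry-period grazing and other exposures are excluded, meadow control is worth costing.

The antibody patterns come from few herds and have no validated threshold, so await the follow-up before spending. A dry season or a fruitless snail search can falsely reassure. Retest after a very wet year, and track bulk milk antibodies whichever field she chooses.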